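An immunologist would assume that inflamed lungs must stain in an inflammation-reporter mouse. I read that they do after endotoxin, but can stay blank after carbon nanoparticles, although inflammatory genes are active. The stain is probably too insensitive.

Yeast Chk1 blots mislead similarly. A mutant's weak phosphorylation can give no visible band shift, yet appear once the protein is enriched and probed with a phospho-specific antibody. In neither case does a strong control vouch for faint signals.

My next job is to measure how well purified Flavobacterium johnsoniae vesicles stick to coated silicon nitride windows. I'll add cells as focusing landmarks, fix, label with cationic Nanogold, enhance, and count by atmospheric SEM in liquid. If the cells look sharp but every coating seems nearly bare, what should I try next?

Those cells would be my endotoxin lung or wild-type band, proving only that conspicuous things show. Gold leaves vesicles hard to see, probably through scant metal loading, so I could discard coatings that work perfectly well.

Before changing coatings, then, I should add the membrane counterstain that vesicle counts require. After the gold come 2% osmium tetroxide with 1.5% ferricyanide and then 1% thiocarbohydrazide, for 20 minutes each, followed by 2% osmium for 30, cold 2% uranyl acetate overnight, and 0.4% lead citrate for two minutes. I'll use the hood, wash between reagents, and compare duplicate dishes with and without counterstain. Any bound vesicles should be clearer with it.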